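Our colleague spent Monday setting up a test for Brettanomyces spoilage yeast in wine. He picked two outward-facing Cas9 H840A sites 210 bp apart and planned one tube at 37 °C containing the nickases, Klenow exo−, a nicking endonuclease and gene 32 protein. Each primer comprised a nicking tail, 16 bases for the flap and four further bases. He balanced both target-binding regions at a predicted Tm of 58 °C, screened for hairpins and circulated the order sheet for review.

The guides are suitable, but the order should wait. Follow one primer's product across the target. It runs into the other Cas9, which apparently stays put, and ends at that protospacer's inner boundary. Sixteen of the second primer's twenty matching bases have nothing to bind on this strand. The remaining four cannot hold at 37 °C, especially with gene 32 protein present. Copying may begin without ever becoming exponential, and a spoiled wine could read as clean.

He should keep the tails and flap segments, which need no balancing, and rebuild the 3′ ends. Starting at the first base beyond the PAM-distal end of the protospacer, he should add complementary bases inward until that stretch, evaluated by itself with nearest-neighbor parameters, melts above 50 °C. Roughly 15–25 bases should do, with AT-rich flanks needing the most. Both primers must pass.

The stalling explanation is deduced from the need for long overhangs and has not been observed directly. He can check the practical point by running short and extended pairs side by side, with an internal probe and a control lacking Cas9.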